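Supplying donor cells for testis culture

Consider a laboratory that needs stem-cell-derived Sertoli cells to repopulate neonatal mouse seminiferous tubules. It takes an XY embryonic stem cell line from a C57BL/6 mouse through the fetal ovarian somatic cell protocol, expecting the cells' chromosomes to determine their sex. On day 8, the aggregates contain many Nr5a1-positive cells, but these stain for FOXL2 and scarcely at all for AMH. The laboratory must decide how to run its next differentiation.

Inhibit WNT by adding 20 μM IWR1 on day 4, because the unmodified protocol imposes ovarian fate even on XY cells. Leave BMP4 at 20 ng/mL and FGF9 at 2 ng/mL, and preferably use 10% KnockOut Serum Replacement. Although BMP promotes ovarian development in embryos, functional Sertoli-like cells arise here without blocking it. Extra FGF9 cannot replace IWR1, and lower inhibitor doses are unproven. Around day 8, collect the Nr5a1-high, Sox9-high, PDGFRα-negative cells. Functional evidence remains limited, so check that tubules lined by your own donor cells support spermatid formation.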